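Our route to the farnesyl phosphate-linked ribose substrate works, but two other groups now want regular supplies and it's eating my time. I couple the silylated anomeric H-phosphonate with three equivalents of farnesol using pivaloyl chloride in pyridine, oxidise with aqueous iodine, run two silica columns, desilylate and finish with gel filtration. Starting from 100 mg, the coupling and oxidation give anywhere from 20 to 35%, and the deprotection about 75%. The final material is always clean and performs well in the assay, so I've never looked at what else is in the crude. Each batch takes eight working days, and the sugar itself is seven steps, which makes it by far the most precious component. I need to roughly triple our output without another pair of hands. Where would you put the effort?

Put it into the coupling and oxidation, where most of your sugar is lost, and then into batch size. About 40% is a realistic target, which on 200 to 250 mg batches would triple output.

First, follow one 10 mg reaction by phosphorus NMR and TLC before and after iodine, and check the crude and washes by MS.

- My first suspect is pyridine displacing the activated phosphorus group, since silylated ribose ionises readily. A polar, UV-active, charring spot suggests the ribosyl pyridinium salt. Try hindered 2,6-lutidine instead in both steps. Couple in dry lutidine (1 mL per 0.1 mmol) with 5 equivalents of farnesol, adding 2.5 of pivaloyl chloride last. Allow about a day at room temperature, stopping once NMR shows completion, then oxidise with 1.5 equivalents of iodine in 50:1 lutidine/water for an hour at 0 °C. The gain is uncertain, so check it on 10 mg first.
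- If the diester forms and then disappears, oxidise sooner and colder, without pyridine, using 1.2 equivalents of iodine and excess triethylamine in wet THF. Both the anomeric and allylic linkages are fragile.
- If the crude looks good, suspect the silica. Use one short column with 1% triethylamine, flushing off farnesol first, or a reversed-phase cartridge.

Give this two weeks, then try the ribosyl phosphate with farnesyl trichloroacetimidate, or phosphoramidite coupling, if nothing improves. Check the anomeric ratio after any change.

Leave the deprotection alone. Once the yield holds, make larger, less frequent batches, since 300 mg takes little more time than 100 mg. Store single-use aliquots at -80 °C, and ask the other groups to fund outsourcing the early sugar steps.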